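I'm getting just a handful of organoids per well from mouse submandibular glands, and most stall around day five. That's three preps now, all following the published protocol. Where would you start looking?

I'd start with the medium, especially Wnt and R-spondin activity, because stalling around day five suggests cells start dividing and then lack support. Split one prep between your current medium and one with new lots of those factors, EGF and FGF, feeding every two days. If your protocol omits Wnt and R-spondin, try adding them.

Next, suspect overdigestion or sparse seeding. In the same prep, stop half the digest while small clusters remain, seed at your usual density and three times that, and include 10 µM Y-27632. Viability below about 80% or heavy overnight death points to digestion.

If nothing improves, try another Matrigel lot and borrow a working culture to separate reagent problems from prep problems. Ask the authors for their current recipe too, as protocols drift after publication.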